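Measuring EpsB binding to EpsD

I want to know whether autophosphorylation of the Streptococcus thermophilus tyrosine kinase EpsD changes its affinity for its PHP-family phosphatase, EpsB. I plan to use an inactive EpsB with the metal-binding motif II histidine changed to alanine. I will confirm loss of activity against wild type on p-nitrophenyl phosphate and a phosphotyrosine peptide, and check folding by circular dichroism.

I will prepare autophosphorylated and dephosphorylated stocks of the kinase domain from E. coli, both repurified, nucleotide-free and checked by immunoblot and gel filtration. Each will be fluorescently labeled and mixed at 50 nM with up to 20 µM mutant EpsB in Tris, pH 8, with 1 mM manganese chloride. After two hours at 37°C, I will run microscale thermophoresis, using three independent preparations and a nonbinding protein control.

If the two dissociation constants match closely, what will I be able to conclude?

At the top of your titration there are 400 phosphatase molecules for every kinase molecule, and they sit together for two hours at 37°C, with manganese and at a pH that favors catalysis. Under those conditions the mutant has to be extraordinarily inactive for EpsD to stay phosphorylated.

Replacing one metal ligand can slow an enzyme enormously without stopping it, and 1 mM manganese may partly refill the weakened site. If most of the EpsD is bound, a rate of just one dephosphorylation per complex per hour would remove over 80 percent of the phosphate. Such a mutant could still look dead beside wild type on p-nitrophenyl phosphate or a peptide, because those assays normally rely on a little enzyme turning over many times. The natural protein substrate may also be handled better than either. With no nucleotide present, EpsD cannot replace what it loses.

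Your other controls deal with different problems. Circular dichroism makes gross misfolding unlikely, gel filtration addresses aggregation in the stocks, and repurification removes nucleotide as a difference between them. The nonbinding protein helps exclude nonspecific thermophoresis signals. But the immunoblot only establishes what went into the tube, and three independent preparations would reproduce any phosphate loss quite faithfully.

Matching constants would therefore have two readings. Phosphorylation might have little effect on affinity, or you might have measured binding to dephosphorylated EpsD twice. I cannot tell whether your mutant retains enough activity to cause this, but I am confident that the planned checks do not exclude it.

Before interpreting a match, incubate phosphorylated EpsD in the exact binding mixture with no EpsB, with mutant near the apparent dissociation constant and with mutant at 20 µM. Quench in hot SDS buffer when you would normally finish reading the capillaries, and quantify phosphotyrosine against total EpsD. If the signal falls, the match tells you little about phosphorylation. If it holds, you can reasonably conclude that autophosphorylation does not change the affinity of this kinase domain for mutant EpsB, within the precision of your measurements.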